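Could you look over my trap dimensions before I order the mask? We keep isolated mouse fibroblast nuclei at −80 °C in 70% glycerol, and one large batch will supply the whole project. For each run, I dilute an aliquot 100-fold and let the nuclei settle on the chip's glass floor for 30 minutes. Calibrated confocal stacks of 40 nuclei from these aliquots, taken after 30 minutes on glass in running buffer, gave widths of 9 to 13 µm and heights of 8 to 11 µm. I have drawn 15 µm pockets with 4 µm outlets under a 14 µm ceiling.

You can design directly from those measurements. The concern with glycerol stocks is that thawed nuclei may stay well below their fresh size after dilution, losing roughly a quarter of their width and a third of their height. That spoils a design based on fresh material. Your stacks, however, came from the stored batch itself, in the working buffer, on glass and at the working delay. Whatever storage did is already in your numbers, and applying a shrinkage factor would count it twice.

I would proceed in this order.

1. Keep the 15 µm pockets, which leave 2 µm of total clearance for your widest nuclei.
2. Keep the 14 µm ceiling. It clears the tallest settled nuclei by 3 µm and leaves some room for them to be rounder while suspended.
3. Keep the 4 µm outlets, which are less than half the smallest width. Begin with gentle flow, because nuclei can deform through gaps.
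4. Order the mask, and check occupancy on the first chip using your normal thawing routine.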